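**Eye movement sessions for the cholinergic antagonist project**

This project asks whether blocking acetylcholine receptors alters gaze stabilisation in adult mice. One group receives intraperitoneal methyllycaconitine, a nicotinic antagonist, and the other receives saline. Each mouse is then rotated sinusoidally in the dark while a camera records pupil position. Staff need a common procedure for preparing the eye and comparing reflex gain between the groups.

Use pilocarpine alone in both groups, as for any routine dark recording. Additional brimonidine/timolol is called for when a systemic muscarinic antagonist, such as scopolamine, blocks pilocarpine's target and the adrenergic dilator must be weakened too. The antagonist here is nicotinic. Pilocarpine acts directly on the sphincter's muscarinic receptors, which remain free.

1. Give the standard drop at the same interval after each injection, so that eye treatment is identical across groups.
2. Blot any overflow, because absorbed pilocarpine could have cholinergic effects elsewhere in the body.
3. Inspect the live image in darkness before starting the table. This confirms that the pupil is small enough to follow over the full movement.
4. Enter pupil diameter in the calibration record and correct for it, since animals can respond differently to the same drop.
5. Keep each mouse warm and check that it is alert, because drowsiness lowers gain.
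6. Compute gain as the ratio of eye amplitude to table amplitude, comparing groups at matching times so that retesting effects are shared.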